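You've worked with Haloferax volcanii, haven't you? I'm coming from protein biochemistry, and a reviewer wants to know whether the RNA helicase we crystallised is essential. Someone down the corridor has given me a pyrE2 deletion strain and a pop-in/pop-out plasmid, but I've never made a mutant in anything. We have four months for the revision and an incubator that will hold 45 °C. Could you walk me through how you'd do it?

As an AI I haven't worked at a bench, but the method is well established and four months is enough. Try the deletion, and build a complemented version in parallel. The free Halohandbook has the recipes.

1. Clone about 500 to 1,000 bp from each flank into your plasmid as an in-frame deletion. Passage it through dam-negative E. coli to avoid restriction.
2. Transform by the PEG 600 spheroplast method and select on Hv-Ca without uracil. Allow five to seven days at 45 °C, then confirm integration by PCR.
3. Grow two independent integrants through three nonselective passages in Hv-YPC, then plate on Hv-Ca with 50 µg/ml 5-FOA and 10 µg/ml uracil.
4. Screen about 100 colonies by PCR, including small, late ones. Haloferax is polyploid, so restreak candidates and confirm complete loss with internal primers and ideally a Southern blot.
5. If all are wild type, repeat with a second copy supplied, or put the gene under the tryptophan-inducible tnaA promoter and test growth without tryptophan. A complementing plasmid needs another marker, so ask for that now.

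A clean deletion shows it's dispensable under those conditions. Deletions only with the extra copy are consistent with essentiality, but a viable mutant can simply be hard to recover, so test growth after removing or depleting that copy before calling the gene essential. Budget six to eight weeks per round.

Bag the plates to stop salt crystallising, remember that water lyses the cells, and ask your neighbour to supervise your first transformation.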